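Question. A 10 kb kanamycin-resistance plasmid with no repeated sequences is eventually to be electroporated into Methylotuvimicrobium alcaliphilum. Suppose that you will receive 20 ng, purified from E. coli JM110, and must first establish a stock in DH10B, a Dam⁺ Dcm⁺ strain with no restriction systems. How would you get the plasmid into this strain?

Model answer. Rearrangement is the familiar concern with a large plasmid, but this one has no repeats to encourage it.

The DNA will pass between cells that methylate differently, since JM110 supplies neither Dam nor Dcm marks. Such a move can fail if the recipient has nucleases that discriminate by methylation. That is probably why unmarked plasmid gives no colonies in M. alcaliphilum. The recipient at this step, however, is DH10B, which has no such enzymes, so the sample can be used as supplied.

Transform in the ordinary way. Electroporate about 1 ng, recover for an hour in SOC at 37 °C, and plate on kanamycin. Pick a colony, verify the plasmid and freeze the stock. Growth in DH10B adds both marks, so plasmid purified from this stock will also be the right material for M. alcaliphilum, which should receive DNA from a Dam⁺ Dcm⁺ host.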